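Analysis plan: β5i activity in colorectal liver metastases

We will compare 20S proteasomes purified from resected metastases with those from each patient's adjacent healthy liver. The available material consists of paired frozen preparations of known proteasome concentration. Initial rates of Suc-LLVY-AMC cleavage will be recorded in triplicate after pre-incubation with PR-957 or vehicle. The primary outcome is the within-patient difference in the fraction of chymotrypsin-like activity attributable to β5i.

Dose selection will rest on the single intermediate proteasome (β1–β2–β5i), the β5i subtype least sensitive to PR-957. A minimal dose for immunoproteasome could misclassify its activity in liver as β5 and thereby create or conceal a paired difference.

Standard, single intermediate, double intermediate and immunoproteasome references will be titrated alongside samples from 10 nM to 10 µM, with enzyme concentration and pre-incubation held constant. This will also test the sensitivity difference, which has not been established in tissue. We will adopt the dose that completely inhibits the single intermediate and spares standard proteasome. If none does, we will maximize the gap between those two curves.

Inhibition is defined as I = 1 − treated rate/vehicle rate. Assuming additivity, each specimen's share will be f = (I_specimen − I_standard)/(I_reference − I_standard), reported as a range from the immunoproteasome-based lower value to the single-intermediate-based upper value. Paired differences will be examined across these ranges.

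Until checked by β5i immunodepletion, resistant activity will be described as possibly including incompletely inhibited single intermediates. Activity shares will not be interpreted as particle proportions.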